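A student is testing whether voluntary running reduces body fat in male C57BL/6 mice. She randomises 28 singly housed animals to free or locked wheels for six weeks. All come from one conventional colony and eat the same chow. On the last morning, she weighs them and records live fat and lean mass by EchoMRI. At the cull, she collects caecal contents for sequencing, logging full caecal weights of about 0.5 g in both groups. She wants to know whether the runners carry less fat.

**1. When can gut contents distort a comparison of scanned fat, and does that apply here?**

Trouble arises when groups differ greatly in caecal size. A germ-free mouse has a caecum of roughly 3 g, whose contents EchoMRI can score inconsistently as fat. Such comparisons need fat depots weighed by a blinded dissector. Here, both groups have ordinary caeca of about 0.5 g and were scanned intact. The cause of the error is absent, so scanned fat mass is a suitable primary outcome.

**2. How should she analyse her measurements?**

First, she should confirm that the instrument passed its routine calibration check and that both groups were scanned with the same settings. Second, she should plot fat in grams for every mouse, looking for entry errors, skew and unequal spread. Third, she should calculate the mean for runners minus the mean for controls, with a 95% confidence interval from Welch's t procedure. Each mouse counts as an independent unit because it was assigned and housed individually.

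Finally, if she also wants to compare animals of equal size, she can fit fat mass = intercept + running effect + slope × lean mass. She should inspect the residuals and check that a common slope is reasonable. Running may itself change lean mass, so this estimate belongs alongside the unadjusted one.

**3. What can she conclude, and does she need further measurements?**

An interval lying wholly below zero supports the conclusion that wheel access reduced fat mass. If it spans zero, she should describe the range of effects that remain plausible, without claiming that the groups are identical. Her report should give group sizes, means, standard deviations, the estimated difference and the scan conditions. She has no need to dissect depots, subtract caecal weights or rescan carcasses, because the live scans already answer her question.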